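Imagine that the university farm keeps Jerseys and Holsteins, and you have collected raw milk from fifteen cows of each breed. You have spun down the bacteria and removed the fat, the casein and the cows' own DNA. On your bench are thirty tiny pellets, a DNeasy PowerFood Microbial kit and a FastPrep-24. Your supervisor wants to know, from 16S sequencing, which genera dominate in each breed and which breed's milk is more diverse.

The sequencer can only count cells that you have opened. You might expect three violent minutes with beads to open everything, yet that tends to leave Staphylococcus and Streptococcus with smaller shares, and Shannon diversity lower, than if you had used enzymes first. Their walls probably need weakening. Your amplicon yield will give no warning, and the distortion can rival the difference between two milks.

So digest before you beat. Take up the pellet in 450 µL of Solution MBL containing lysozyme and 100 U of mutanolysin. The lysozyme dose is not firmly settled, but 25 µg/mL final is reasonable if you write it down and stick to it. Shake at 350 rpm for half an hour at 37 °C. Add 10 µL of proteinase K at 12.5 mg/mL and shake for another half hour at 55 °C. Waiting a full hour gains you essentially nothing.

Next, heat at 70 °C for ten minutes, move everything into a PowerBead tube and beat. Finish the column purification, apply 35 µL of PCR-grade water, wait a minute at room temperature and spin for a minute at 13,000 × g. Keep both beads and column, or sparse samples may give several times less product.

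How hard do you beat? Let a known answer decide. Take a whole-cell mock with staphylococci, streptococci, Gram-negatives and Corynebacterium. Changing nothing else, compare ten seconds at 4 m/s with six 30-second bursts at 6.5 m/s, iced for a minute halfway. Gentle treatment can miss Corynebacterium, while harsh treatment can shrink the Gram-negative share. Whichever lands closer to the truth wins.

Then use as few first-stage PCR cycles as your poorest samples allow, since extra cycles also erode diversity.

Finally, the evidence is limited and laboratories do not all agree. Split one of your milks, extract replicates with and without enzymes, and see whether the profiles differ by more than the replicates do.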